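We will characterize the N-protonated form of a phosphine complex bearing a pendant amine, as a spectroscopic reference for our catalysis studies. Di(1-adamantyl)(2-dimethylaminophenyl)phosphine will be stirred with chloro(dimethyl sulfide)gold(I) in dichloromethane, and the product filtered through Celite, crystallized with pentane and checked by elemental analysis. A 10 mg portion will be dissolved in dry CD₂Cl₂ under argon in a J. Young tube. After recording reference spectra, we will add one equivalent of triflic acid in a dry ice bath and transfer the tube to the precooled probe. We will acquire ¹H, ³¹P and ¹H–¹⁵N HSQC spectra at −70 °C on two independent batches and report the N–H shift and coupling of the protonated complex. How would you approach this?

The assignment depends on the added proton reaching nitrogen and staying there long enough to be observed. In the free ligand, phosphorus would compete for it, but coordination to gold occupies that lone pair. Gold(I) strongly favors a linear P–Au–Cl arrangement, leaving the dimethylamino group available. Displaced dimethyl sulfide should be removed during isolation, with elemental analysis and reference spectra checking the starting material.

Acid could conceivably remove chloride or cleave the gold–phosphorus bond. Neither seems likely with one equivalent at low temperature, an available amine, a strongly bound bulky phosphine and no halide scavenger. Phosphonium formation would also reveal itself through a large one-bond P–H coupling. Water could compete for the proton or accelerate exchange, but dry solvent, argon and cooling address that, and CD₂Cl₂ has no readily exchangeable deuterium to erase the signal.

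Once formed, the N–H may point toward gold or interact with triflate. Either would influence its shift and coupling, but would be a property of the intended salt under these conditions. A one-bond proton–nitrogen correlation would directly establish the protonation site, supported by changes in the N-methyl signals.

The sample contains roughly 15 micromoles, giving about 25 to 30 mM in a normal volume. Natural-abundance nitrogen detection will take time, but is realistic for a slowly exchanging proton, and the coupling can be read from an HSQC acquired without nitrogen decoupling. The acid charge is only about 1.4 microliters, although an appreciable dosing error should show in the spectra or in disagreement between batches. The solvent remains liquid at −70 °C, and serious precipitation would be evident from lost signal.

The experiment should go ahead as planned. None of these risks justifies a change, and it is reasonably likely to give a sound reference for the N-protonated complex in this solvent, with this counterion, at this temperature.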